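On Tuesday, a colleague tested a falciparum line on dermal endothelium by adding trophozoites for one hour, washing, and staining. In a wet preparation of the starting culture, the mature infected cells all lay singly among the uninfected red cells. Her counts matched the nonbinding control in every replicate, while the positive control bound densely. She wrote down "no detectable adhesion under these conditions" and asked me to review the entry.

Accept the entry and keep the short assay. False negatives are a concern with rosetting lines, whose mature cells are probably screened by attached erythrocytes and clump together if purified. Those lines call for unpurified rings cocultured overnight, then an inverted gravity wash to spare weak adhesion, although labs disagree on the benefit and users should verify it with controls. Her mature cells lay singly, so there were no rosettes to obstruct contact. With both controls behaving properly, her conclusion stands and no overnight repeat is needed.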